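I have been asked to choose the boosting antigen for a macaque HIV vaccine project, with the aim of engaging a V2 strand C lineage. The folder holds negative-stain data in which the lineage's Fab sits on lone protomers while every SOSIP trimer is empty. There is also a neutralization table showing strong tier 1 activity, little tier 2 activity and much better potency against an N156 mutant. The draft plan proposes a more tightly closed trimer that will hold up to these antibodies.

Before choosing a boost, I need to know what this lineage can bind. The plan assumes that the Fab breaks trimers, but it could simply be collecting stray protomers whose epitope is exposed. The gain without N156 points toward occluded-open Env, where the protomers swing outward and stay together. If so, tighter closure would hide the very surface we want to present.

I will reconstruct the Fab-protomer particles and superimpose them on closed and occluded-open models. If only the closed model clashes, I will order our soluble trimer with N156Q, keeping N160 and the other stabilizing changes. Loosening the apex this way could make intact complexes easy to see.

Some N156 mutants bind PGT145 badly and form more non-native particles. I must therefore test binding before using that column, with 2G12 as a fallback if it binds. After size exclusion, I want EM proof of intact trimers before any Fab goes in.

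Support for this approach is thin and strain may matter, so I will also image the matched parent with Fab. My recommendation waits for those grids, and even then, binding will not prove that the antigen boosts well.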